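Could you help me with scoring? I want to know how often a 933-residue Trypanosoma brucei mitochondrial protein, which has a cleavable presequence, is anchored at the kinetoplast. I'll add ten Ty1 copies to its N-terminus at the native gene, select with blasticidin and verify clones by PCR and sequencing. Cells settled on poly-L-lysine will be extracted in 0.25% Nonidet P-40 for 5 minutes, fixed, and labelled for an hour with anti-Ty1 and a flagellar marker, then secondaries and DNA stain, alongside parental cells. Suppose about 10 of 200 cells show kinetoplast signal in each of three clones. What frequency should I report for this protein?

A cleavable presequence works at the extreme N-terminus, where it directs import and is then removed in the matrix. Ten Ty1 copies put roughly 100 residues in front of it. That will probably block import, leaving tagged protein in the cytosol, where your detergent extraction can wash it away. Any protein that is imported and processed normally will lose the tag with the presequence. Either way, anti-Ty1 misses the mature protein, and all three sequence-verified clones share the problem.

You therefore shouldn't report an anchoring frequency from this experiment. Ten in 200 is 5% of cells with kinetoplast Ty1 signal, which could reflect a little unprocessed fusion, or background if parental cells look similar. The native protein could be anchored in every cell.

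Move the tag to the C-terminus, or use an antibody against the mature protein. Confirm mitochondrial localization in unextracted cells and normal growth, ideally with the tagged allele as the only copy. Then repeat the extraction and score by cell cycle stage.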